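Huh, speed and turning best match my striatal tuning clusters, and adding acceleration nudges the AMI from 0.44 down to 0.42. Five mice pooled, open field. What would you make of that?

I'd call that a tie, and keep speed and turning as the simpler description. A small drop doesn't rule out acceleration, because the AMI peak can undercount variables. Even a real one can lower the score if its cluster merges with a similar one, and pooling mice may blur them further.

Before writing it up, I'd do three things:

1. Put an interval on the difference. Repeat the clustering and both fits on a few hundred random 80% subsets of cells, then leave out each mouse in turn. I'd expect the gap to be within that variation. Check too that every cluster draws on several mice.

2. Look at the acceleration trace. Differentiating position twice amplifies tracking jitter, so smooth first, over roughly 100 to 250 ms. Try speeding up and slowing down separately, because cells that fire at both starts and stops cancel out in a signed measure.

3. If acceleration or the number of variables matters to your claim, fit each cell with speed and turning, then see whether adding acceleration improves prediction on held-out blocks of time. Allow lags of a few hundred milliseconds, since a cell that leads speed can look acceleration-tuned, and use circular shifts for the null. To see whether AMI undercounts in your setup, simulate all three cell types with your correlations and noise, and check whether it recovers them.

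If nothing changes, report both scores and say that speed and turning best account for the clusters, without claiming that only two variables are encoded.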